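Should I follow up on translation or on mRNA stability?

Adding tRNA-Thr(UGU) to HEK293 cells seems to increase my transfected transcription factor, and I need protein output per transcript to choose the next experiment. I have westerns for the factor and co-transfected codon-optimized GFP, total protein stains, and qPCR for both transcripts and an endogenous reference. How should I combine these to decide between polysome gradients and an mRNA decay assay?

Get the protein fold change right first, because your choice depends on it. Optimized GFP can itself increase with this tRNA in HEK293 cells, even with almost none of the matching ACA codons. If you normalize protein to GFP but RNA to an endogenous gene, protein per transcript comes out too low by GFP's fold increase. A real translational gain could vanish or look like repression.

1. Calculate P as the factor's signal per total protein with added tRNA, divided by that quantity without it.
2. Calculate R as its mRNA fold change against the endogenous reference.
3. Take P/R for each independent transfection, then average.
4. Work out P, R and P/R for GFP too, treating it as another gene under study.

If P/R is clearly above one, polysome gradients are a sensible test of increased translation. If P and R rise equally, look into mRNA abundance, including decay. Both can happen together.

GFP's response is established only for this tRNA and cell line, and you can measure its size by titrating without your factor.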